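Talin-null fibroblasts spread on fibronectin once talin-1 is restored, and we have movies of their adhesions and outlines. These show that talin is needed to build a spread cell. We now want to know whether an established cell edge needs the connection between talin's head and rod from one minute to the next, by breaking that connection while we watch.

An edge reports disconnection only if the link first holds, then opens, and then stays open long enough. Each condition fixes part of the design.

First, a bond with mean lifetime τ survives a load of duration t with probability exp(−t/τ). For dark AsLOV2-Zdk2 at a talin-like 11 pN, τ is roughly three minutes, so about 85% of links survive 30 seconds. Sustained loads near 20 pN may be too much.

Second, light must separate the halves. Covalent PhoCl or PhoCl2c holds well, but tension does not guarantee prompt release, even under intense light. AsLOV2 releases Zdk2 under weak blue light. We therefore split talin after residue 447 and coexpress head–mCherry–AsLOV2 with Zdk2–YPet–rod.

Third, links reform between pulses, so slower rebinding leaves more of them open. This favors V416L, which rebinds about three times more slowly than wild type.

After confirming that rescue in darkness needs both chains, we image at 514 and 561 nm and pulse repeatedly at 458 nm, starting near 3 mW/cm² with four scan iterations. Area loss counts only if an identically lit, light-insensitive control stays spread.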